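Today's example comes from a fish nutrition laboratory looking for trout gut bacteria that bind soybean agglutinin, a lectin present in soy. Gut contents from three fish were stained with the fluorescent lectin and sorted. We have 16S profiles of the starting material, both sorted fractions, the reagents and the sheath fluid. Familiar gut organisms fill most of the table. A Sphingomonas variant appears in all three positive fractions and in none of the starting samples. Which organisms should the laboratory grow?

Look at that Sphingomonas, unseen before sorting and present afterwards in every fish. Many of you would blame the tank water and delete it. You might be right about the water, but would that tell you whether it binds? A sorter concentrates brightly stained cells wherever they came from, including cells too rare to register in the input.

So leave it out of the enrichment ranking, where it has no denominator, and put it on a separate candidate list. Next, consult the controls, because reagent DNA would also appear in every fish. Similar levels in the blanks, or in negative fractions containing the same number of cells, move it down the list. Its habitat alone does not.

If it survives that check, grow the matching species alongside your best-ranked gut organisms. Measure staining by flow cytometry against unstained cells, using a titration that includes the sorting concentration. Require the signal to drop with GalNAc, this lectin's competing sugar. That establishes specific binding. Whether the organism lives in trout is a separate question requiring separate evidence.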